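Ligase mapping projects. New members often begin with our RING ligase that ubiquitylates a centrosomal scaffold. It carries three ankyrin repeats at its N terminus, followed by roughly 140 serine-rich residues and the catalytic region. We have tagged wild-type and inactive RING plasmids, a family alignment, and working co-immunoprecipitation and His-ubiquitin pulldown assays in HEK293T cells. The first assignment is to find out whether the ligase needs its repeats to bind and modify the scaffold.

1. Start by deleting all three repeats. Mutating conserved residues can leave a misfolded lump that hinders an otherwise competent ligase.
2. Cut where the predicted fold ends. The serine-rich residues must stay because they may help bind the scaffold.
3. Run both assays with wild type, inactive RING and empty vector, since endogenous ligases contribute signal.
4. Read preserved binding and ubiquitylation at similar expression as showing that the repeats are unnecessary here.
5. Follow any loss with self-ubiquitylation tests and alternative endpoints, as the construct may simply be broken.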